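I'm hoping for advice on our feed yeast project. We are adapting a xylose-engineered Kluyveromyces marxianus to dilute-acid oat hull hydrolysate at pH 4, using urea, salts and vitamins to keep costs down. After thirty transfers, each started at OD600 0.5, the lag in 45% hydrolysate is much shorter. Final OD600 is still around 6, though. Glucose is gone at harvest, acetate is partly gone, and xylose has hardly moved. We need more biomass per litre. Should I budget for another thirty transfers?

Curves like yours can arise when every passage ends before xylose use begins. The cells take glucose, start on acetate and then stall, possibly for lack of nutrients. A mutant that wakes early gains ground, while one that could grow on xylose amid the inhibitors never gets its turn. Thirty more identical transfers would probably reward the same traits.

I would rebuild the experiment as follows.

1. Found six lines, drawing on both the parent and your current population. Put four on 10 g/L yeast extract. This is the main change, meant to carry them to high density on xylose. Keep two on 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄ and 0.5 g/L MgSO₄·7H₂O, plus vitamins and trace elements.
2. Start where growth is easy, around 10-20% hydrolysate for the parent. Add xylose at 20 g/L under 30% strength and at 10 g/L from there to 50%. Use 50 mM potassium hydrogen phthalate to restrain the pH rise from acetate uptake.
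3. Cut your starting OD600 to 0.1 or below. A large inoculum can shelter unadapted cells.
4. Passage at the plateau, verifying that the xylose has gone. Split any persistently stalled mineral line into extract.
5. Move toward roughly 90% hydrolysate, advancing when neither lag nor yield is improving.
6. Grow colonies from each line in concentrated hydrolysate with your cheap supplement. Keep those that leave the least xylose and make the most biomass, even if they start later. Growth on pure xylose is no substitute for this test.

Expect to discard some clones that need the extract. The ones you want will manage without it, leaving your production costs unchanged. Retest them if you drop the vitamins or add a pathway.

This approach rests on limited experience with another yeast and feedstock, and oxygen supply could also be involved. Compare sugar profiles in equally aerated rich and mineral flasks during the first few passages.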